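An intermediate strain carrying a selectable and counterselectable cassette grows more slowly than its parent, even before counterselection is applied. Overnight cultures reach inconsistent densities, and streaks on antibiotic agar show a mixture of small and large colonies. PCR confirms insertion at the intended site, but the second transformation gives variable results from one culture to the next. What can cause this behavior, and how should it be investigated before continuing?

The likeliest cause is that the cassette is costly even without counterselection, so faster-growing mutants take over. The large colonies may have inactivated the counterselectable gene while keeping resistance, and their changing share would explain the variable second transformations. A correct junction PCR would miss this.

Restreak three or four colonies of each size, then spot dilutions on plain, antibiotic and counterselection agar beside the parent. If large colonies survive counterselection and small ones die, sequence the cassette to confirm escape, and continue with a small, fully sensitive clone.

If growth is poor only on antibiotic, resistance is probably marginal, so lower the dose to one that still stops the parent. If it is also poor on plain agar, the insertion may be disrupting the target or its neighbors, with large colonies carrying suppressors. Comparing the same cassette at a neutral site helps separate this from cassette toxicity. Also use flanking and internal primers to check for a remaining wild-type copy, which would indicate a mixture or duplication.

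For the next attempt, freeze two or three validated clones, start short cultures from fresh colonies, and transform at a consistent density. Always include a no-DNA control on counterselection plates to measure escape. If instability persists, rebuild with tighter expression, the opposite cassette orientation or another counterselectable marker. For an inducible toxin, compare sequenced variants in your own strain and locus, because the balance between tolerance and killing may not carry over from another host. Look for normal uninduced growth and at least a thousandfold drop in counts with inducer.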